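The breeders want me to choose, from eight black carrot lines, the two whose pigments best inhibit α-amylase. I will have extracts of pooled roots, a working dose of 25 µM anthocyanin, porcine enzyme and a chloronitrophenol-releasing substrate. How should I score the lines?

If I score by colour, each extract becomes part of the medium in which I detect the product. A sample can then affect detection as well as catalysis, and an enzyme-free blank, having no product, cannot separate the two.

Black carrot extracts can push apparent release at 405 nm high enough to conceal inhibition, perhaps because other root compounds enhance the product's absorbance. HPLC cleanup is no guarantee against it. I might reject our best parent. The evidence across labs is inconsistent, so I must check our material.

Plates can be a first pass, but no line gets ranked as inactive without single-injection calorimetry. I will load about 1 mM substrate, with or without 100 µM anthocyanin, equilibrate at 37 °C, and inject enzyme to about 5 nM, running cyanidin-3-glucoside as a reference. After confirming similar total heats, I will compare rates and repeat at 25 µM. If the plates miss inhibition that the calorimeter finds at that dose, I will score all eight lines by heat.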